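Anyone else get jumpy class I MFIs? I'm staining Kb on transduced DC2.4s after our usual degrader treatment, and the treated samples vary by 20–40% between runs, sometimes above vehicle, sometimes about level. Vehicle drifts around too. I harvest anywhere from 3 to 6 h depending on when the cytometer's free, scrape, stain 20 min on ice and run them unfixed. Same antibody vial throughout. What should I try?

My best bet is the harvest window. Surface Kb reflects both new complexes arriving and old ones turning over, so 3 h and 6 h can give different answers for the same treatment. Pick one time, say 3 h, since peptide from the degraded protein can peak early, and stagger dosing so that treated and vehicle wells come off together. If the cytometer is unpredictable, stain on schedule, fix in 1 to 2% formaldehyde for 15 min, wash, and run the next day, doing this every time.

Scraping is next, because it damages a variable fraction of cells, and these stain unpredictably. Try cold PBS with 2 to 5 mM EDTA for about 10 min and gentle pipetting, or brief Accutase if they cling. Gate on singlets with a viability dye, fixable if you're fixing. DC2.4s have Fc receptors, so block with anti-CD16/32 for 10 min, then stain equal cell numbers for 30 min with a saturating antibody master mix.

The wandering vehicle could also reflect culture state, since DC2.4 class I responds to activation and can vary with density. Seed the same number the day before, harvest at about 70% confluence, and keep the serum lot, passage range and DMSO concentration constant. Use saved cytometer settings and run beads each session to catch instrument drift.

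To sort these out in one go, treat triplicate wells for 3 and 6 h, each with its own vehicle, and harvest one set by scraping and another with EDTA. Scatter among replicates points to handling, while tight replicates with different ratios at the two times point to timing. Repeat the best condition on three days, comparing treated to same-day vehicle medians, and confirm degradation in a spare well.

If the ratio settles above one, the rise may be real. Peptide supply can limit surface class I, so degrading an abundant protein with a strong Kb epitope may lift total Kb. This won't hold in every line, so check that Db and treated parental cells stay flat. A ratio near one may also be the right answer. Either way, a peptide-specific readout, such as 25-D1.16 if your construct carries SIINFEKL, would tell you more. Report it separately, since dividing by a rising Kb total would shrink the effect.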